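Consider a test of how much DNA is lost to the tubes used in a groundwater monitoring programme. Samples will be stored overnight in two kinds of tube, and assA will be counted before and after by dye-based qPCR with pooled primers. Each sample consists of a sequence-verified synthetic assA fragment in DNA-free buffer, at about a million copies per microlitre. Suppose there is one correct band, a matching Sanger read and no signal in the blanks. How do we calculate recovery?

Begin with what generates the signal. If a reaction starts with N target copies and multiplies them by a factor A each cycle, it holds N × A^c copies after c cycles of exponential growth. The dye responds to all double-stranded DNA, so fluorescence above baseline is

F = k × (T + U),

where T is the mass of target product, U is the mass of other product, and k is a constant. Reading copies from a standard curve assumes that U is small at the threshold.

That assumption needs checking when broad primers meet environmental DNA. For assA in fuel-contaminated groundwater, a correct band and matching read can conceal a mixed product, and one would clone the original product to see whether most of it is target.

Here, however, the only template is a verified assA fragment. There are no unrelated genes to copy. The remaining plausible contribution to U is primer-dimer, which the silent blanks and single band argue against, and template is plentiful. Thus F is effectively k × T. At a fixed threshold, N × A^Cq is constant, and taking logarithms gives

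Cq = b + m × log10(N), with m = −1 / log10(A).

The ordinary procedure follows.

1. Run a dilution series of the same fragment, spanning the sample concentrations, and fit m and b. A slope near −3.32 corresponds to doubling each cycle.
2. Measure replicate reactions before and after storage, with blanks on each plate.
3. Convert each reading using N = 10^((Cq − b) / m).
4. Divide by the template volume and correct for any dilution to obtain concentration.
5. Calculate percentage recovery as 100 × concentration after / concentration before, and compare the two kinds across replicate tubes.

Standards and samples contain the same sequence, so missed variants do not enter either. Use the counts as assA copies, without cloning, and choose the tube with the better recovery.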